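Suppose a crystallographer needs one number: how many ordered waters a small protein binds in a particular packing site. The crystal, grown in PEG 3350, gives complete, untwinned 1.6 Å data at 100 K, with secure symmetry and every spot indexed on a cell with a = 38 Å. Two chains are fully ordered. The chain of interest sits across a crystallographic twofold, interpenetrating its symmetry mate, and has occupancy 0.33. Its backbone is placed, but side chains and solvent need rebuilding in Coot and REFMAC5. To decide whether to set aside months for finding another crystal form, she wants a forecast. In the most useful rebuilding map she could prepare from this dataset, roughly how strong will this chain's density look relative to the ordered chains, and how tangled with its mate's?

Start with what the crystal contains. At occupancy 0.33, your chain contributes about a third of the density of an ordered chain with similar B factors, and its mate contributes equally in the same space. Could reprocessing separate them? Twinning, overassigned symmetry or a missed supercell would offer a way, but your data argue against each. An ordinary 2mFo-DFc map should therefore show two superimposed chains at roughly one third strength.

But that map is designed for rebuilding one fully occupied structure, and you need not stop there. With two ordered chains anchoring the phases at 1.6 Å and the backbone already placed, you can calculate the mate's contribution. Expand the map to P1, subtract the modelled mate, allow for bulk solvent, and scale the local remainder by 1/0.33, about three. That should bring your chain close to the ordered chains in apparent strength and remove much of the interpenetrating backbone.

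Does that gain information? It makes the density easier to read, but noise and model errors are tripled too, and higher B factors would still leave it weaker. More importantly, you can subtract only what you have modelled. Unbuilt side chains and waters will still appear in both symmetry-related positions. Side chains should progressively untangle, because connectivity assigns them and each one built improves the subtraction. Waters have no such tether, and each carries only about three electrons' worth of real signal, so some may be inseparable from errors in the mate.

My forecast for the best map is therefore a chain at roughly full apparent strength after rescaling, about three times noisier, with its backbone largely clear of its mate and residual tangling among side chains and solvent. I am fairly confident of that, but much less sure it will yield an exact water count. Try this rebuilding before committing months to a new form, which might not preserve the packing site anyway, and count only waters that return in omit maps.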